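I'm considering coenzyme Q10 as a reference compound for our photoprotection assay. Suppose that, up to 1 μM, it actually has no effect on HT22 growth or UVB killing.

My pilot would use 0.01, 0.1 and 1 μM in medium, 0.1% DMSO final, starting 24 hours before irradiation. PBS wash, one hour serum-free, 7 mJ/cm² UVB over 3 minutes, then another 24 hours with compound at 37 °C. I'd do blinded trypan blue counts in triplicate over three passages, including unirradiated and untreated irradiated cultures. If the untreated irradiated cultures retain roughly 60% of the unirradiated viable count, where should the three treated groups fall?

I'll start with what this assay relies on. Trypan blue counting suits single-cell suspensions in which dead cells have leaky membranes. HT22 cells are adherent, but they dissociate readily. UVB-damaged cells may detach and be lost, which would inflate percentage viability, but your endpoint is the viable count relative to unirradiated cultures, so their loss registers correctly. The 60% will combine killing with slowed division, and you have supposed that coenzyme Q10 changes neither.

Could the DMSO protect the cells on its own? At 0.1% it is about 14 mM, and it does scavenge hydroxyl radicals. However, it crosses membranes quickly, so the wash and serum-free hour should leave little during irradiation, assuming you don't add it back then. Much of UVB injury also comes from direct absorption by DNA, which scavenging cannot prevent. To move 60% to 70%, the solvent would have to prevent a quarter of the loss, which seems unlikely. Solvent stress is usually slight at this concentration too. Giving the controls the same 0.1% DMSO would account for any small offset.

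Dosing from DMSO also assumes a soluble compound, and coenzyme Q10 is extremely lipophilic, so I would check that the 1 mM stock is clear. Poor delivery would limit what a negative result tells you, but it would not create protection. Nor would residue from a 1 μM dose absorb enough UVB after washing to act as a sunscreen.

I therefore expect all three treated groups to fall at roughly 60% of the unirradiated viable count, or about 100% of the untreated irradiated count, with ordinary counting scatter and no trend from 0.01 to 1 μM.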